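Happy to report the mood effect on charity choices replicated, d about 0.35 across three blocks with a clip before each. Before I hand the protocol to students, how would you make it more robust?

That's a respectable effect for a mood manipulation, so I'd keep the design, including the clip before each block, and concentrate on making it run the same way in anyone's hands.

1. Freeze the working version. Archive the clips, task and analysis script, and record software versions, volume and timings.
2. Automate allocation and instructions. Keep students blind to condition where possible, and have each run both conditions so that tester and mood aren't confounded.
3. Write a short script and checklist, including neutral answers to common questions. Keep chat minimal, especially between clip and choices, when mood is easily diluted.
4. Have each student sit through the study, then run two supervised practice sessions, including the debrief and any mood repair.
5. Keep your mood check unchanged, and add a final question about the study's purpose if you lack one.
6. Preregister the sample size and exclusions. For two independent groups, d = 0.35 needs about 130 per group for 80% power, or 175 for 90%. Students with smaller projects should pool their data.
7. Check files weekly for completeness and mood ratings by tester, leaving the choice effect until the end.

Give them your mood ratings and choice effect by block as benchmarks, so a failed induction is easy to spot. If the same charities repeat without feedback, the choice effect can fade even while each clip moves the ratings. If yours does, preregister the first block as primary and try a version with the key trials there, which may need fewer participants. If they want to try variations, have them add a condition alongside the original.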